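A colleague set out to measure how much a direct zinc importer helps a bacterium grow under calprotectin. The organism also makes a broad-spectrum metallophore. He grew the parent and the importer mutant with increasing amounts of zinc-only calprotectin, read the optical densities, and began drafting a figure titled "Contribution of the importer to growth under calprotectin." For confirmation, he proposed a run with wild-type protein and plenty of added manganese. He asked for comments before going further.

The experiment does not yet support that title. Disabling calprotectin's multi-metal site releases its hold on manganese and ferrous iron, and the freed metals seem to interfere with zinc capture by the metallophore. An importer mutant can consequently lag with the variant while keeping pace with its parent under native protein. His figure addresses whether the importer matters when other metals remain available.

The proposed confirmation could mislead for the same reason, since excess manganese might recreate the variant's conditions.

He should run wild-type protein with low, fixed background metals, starting at 1 µM each of added manganese and zinc. Doses should range from no effect to strong inhibition of the parent. After blank subtraction, he should compute R = (density with protein)/(density without) for each strain and plot 1 − R(mutant)/R(parent) against dose, giving the variant its own panel.

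Support for this effect comes from limited work in Staphylococcus aureus, and the mechanism is unproven. He can probe it by titrating manganese and iron separately at fixed zinc and protein, watching for a widening defect.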